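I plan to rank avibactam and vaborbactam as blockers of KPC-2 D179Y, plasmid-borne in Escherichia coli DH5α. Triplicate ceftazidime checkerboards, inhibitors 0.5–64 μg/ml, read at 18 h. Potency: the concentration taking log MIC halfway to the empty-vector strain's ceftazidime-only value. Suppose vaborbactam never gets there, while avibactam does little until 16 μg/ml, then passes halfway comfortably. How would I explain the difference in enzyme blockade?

The endpoint measures enzyme blockade only if the inhibitor has no other effect on growth, so the concentrations matter. Avibactam at 16 μg/ml is about 60 μM, and vaborbactam at 64 μg/ml is about 215 μM. An inoculum of 5 × 10^5 cells/ml, with roughly 10^4 enzyme molecules each, contains only about 10 pM enzyme. Exhaustion of the inhibitor is therefore an unlikely explanation for the threshold.

Entry and binding speed are more relevant, because blockade must keep pace with cells doubling roughly every half hour. D179Y is known to weaken inhibition by avibactam, and the two compounds may also reach different periplasmic levels. A requirement for high concentrations is plausible, but it would not by itself rank their affinities.

The larger problem is that avibactam has a second target. It inhibits PBP2 and stops E. coli growth on its own, typically at roughly 8–32 μg/ml, whereas vaborbactam has essentially no antibacterial activity in the tested range. Ordinary KPC is substantially blocked by 4 μg/ml avibactam or less, leaving a window between the two effects. For this variant, that window appears to have closed: the response begins just where direct activity is expected. Even partial PBP2 inhibition can enhance ceftazidime's action on PBP3. The empty-vector ceftazidime-only value cannot reveal this, because those cells never encounter avibactam.

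The likeliest explanation is therefore avibactam's own antibacterial action, alone or in synergy with ceftazidime, and the result does not establish that it blocks D179Y better. Check the zero-ceftazidime wells for impaired growth at 16 μg/ml and above, and run both full checkerboards on the empty-vector strain. Blockade should narrow the MIC gap between the two strains at matched, subinhibitory inhibitor concentrations, whereas a parallel fall indicates direct action. If no such window exists, the ranking requires inhibition kinetics with purified D179Y.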